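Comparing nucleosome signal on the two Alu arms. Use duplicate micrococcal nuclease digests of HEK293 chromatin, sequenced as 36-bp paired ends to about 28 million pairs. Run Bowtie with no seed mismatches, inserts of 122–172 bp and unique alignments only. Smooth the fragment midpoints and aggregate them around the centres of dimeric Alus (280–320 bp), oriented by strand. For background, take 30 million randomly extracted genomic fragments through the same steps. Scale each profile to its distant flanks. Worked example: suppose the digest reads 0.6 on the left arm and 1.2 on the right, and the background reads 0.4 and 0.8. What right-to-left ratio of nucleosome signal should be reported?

The detail to notice is that the background is itself twice as high on the right arm as on the left. Randomly extracted fragments carry no nucleosome information, so this asymmetry comes from the processing. With 36-bp reads and unique alignments only, fragments from the less distinguishable parts of Alu are discarded more often, which can carve false peaks and troughs into a raw profile.

That would mislead if the digest were read alone, or if the background had bypassed alignment. Here the random fragments pass through the same read length, insert limits, uniqueness filter, smoothing and scaling. They therefore measure the positional loss that the digest also suffers, and division corrects for it. Background values of 0.4 and 0.8 are also far from zero, and aggregation over so many Alus gives ample counts for a stable ratio.

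Divide digest by background for each arm:

Left arm: 0.6/0.4 = 1.5.

Right arm: 1.2/0.8 = 1.5.

Right-to-left ratio: 1.5/1.5 = 1.0.

Report a ratio of 1.0. Both arms carry about 1.5 times the nucleosome signal of the distant flanks, and the apparent twofold preference for the right arm in the raw digest is fully accounted for by mappability. Calculate the ratio separately for each duplicate to show their agreement.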